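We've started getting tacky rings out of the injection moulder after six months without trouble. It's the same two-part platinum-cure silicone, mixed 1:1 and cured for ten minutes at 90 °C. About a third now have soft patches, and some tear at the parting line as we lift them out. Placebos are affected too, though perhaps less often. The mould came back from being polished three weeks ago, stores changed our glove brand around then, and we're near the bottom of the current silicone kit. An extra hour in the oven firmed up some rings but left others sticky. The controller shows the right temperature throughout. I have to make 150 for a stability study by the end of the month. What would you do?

I'd change the gloves and deep clean the mould first. Patches that stay sticky after extra heat suggest platinum catalyst poisoning, most likely from sulfur accelerators in latex or many nitrile gloves, followed by polishing residue. Use accelerator-free nitrile, clean the mould and tools with detergent and then isopropanol, bake them dry and discard the first few shots.

Your other suspect is the end of the kit, which may be contaminated, separated or metering unevenly. Order a fresh one today.

To separate these, cure small, well mixed portions in foil cups at 90 °C: one alone, one against each glove brand, and one of fresh silicone when available. Cure another on the mould before cleaning it. Tackiness at a contact surface identifies the source, while failure of the old silicone alone implicates the kit. If everything cures, weigh the A and B outputs, replace any static mixer and check the cavity with a thermocouple, since the controller can miss cold spots.

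Once twenty consecutive placebos and a few actives cure properly, make about 180 from the fresh kit. If patches persist in the same places, have the mould ultrasonically cleaned. Keep the oven-rescued rings out of the stability study, as their release may differ.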